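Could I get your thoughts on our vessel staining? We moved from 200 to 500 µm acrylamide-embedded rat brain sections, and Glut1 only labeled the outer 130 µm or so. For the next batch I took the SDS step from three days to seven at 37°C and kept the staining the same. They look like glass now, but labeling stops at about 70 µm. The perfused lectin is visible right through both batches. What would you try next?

I'd cut the SDS back to one or two days and put the extra time into washing and staining. The likeliest problem is overclearing, which makes labeling shallower, probably by damaging epitopes, and even three days can be too long for Glut1. The lectin shows that you can already image the full depth, so further clearing gains you nothing. Your original protocol was probably always limited to about 130 µm, which was enough to reach the middle of a 200 µm section from both faces. Now you need 250 µm.

Glut1 is also so abundant that the outer vessels may capture the antibody before it gets deeper. Use two to three times the primary concentration in at least 1 mL per section, free-floating with shaking for five to seven days at 37°C with azide, and refresh it midway. Give the secondary four to five days, ideally as a Fab fragment, since it can stall in the same way.

Next is residual SDS, which disables antibodies and is slowest to leave the core. Wash for two to three days at 37°C in PBS with 0.1% Triton, changing it several times daily.

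For a quick check, cut across a stained section from each batch and restain the pieces overnight, some with secondary alone and some with primary followed by secondary. If secondary alone lights up the core at the cut face, the secondary was limiting. If it takes both, the primary never arrived. If neither works, wash longer and repeat, and suspect epitope damage if it stays blank, even when the rim is bright.

Longer clearing doesn't hurt in every lab's hands, and the timing may differ in rat, so compare one, two and three days of SDS on spare sections. Choose by Glut1 brightness through the depth and the fraction of lectin-positive vessels with Glut1 at mid-depth, even if the best sections look less glassy.

If that still falls short, 250 µm sections should work with your original protocol. And if you only need vessel geometry, the lectin may already give you that for perfused vessels.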